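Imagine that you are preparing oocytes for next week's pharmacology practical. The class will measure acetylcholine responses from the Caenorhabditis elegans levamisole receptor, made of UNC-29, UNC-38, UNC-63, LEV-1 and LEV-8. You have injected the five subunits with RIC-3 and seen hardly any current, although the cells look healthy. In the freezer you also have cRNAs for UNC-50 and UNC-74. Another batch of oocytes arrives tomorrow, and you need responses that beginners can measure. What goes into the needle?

Most people would put all three accessory proteins in together, and here they would be right.

There is a setting in which I would stop you. When you are hunting for helpers for a silent homomeric receptor, an untested pool can suppress the current that one of its members would have produced. Even NRA-2 and NRA-4 can do worse together than apart. In that search, you add candidates to RIC-3 singly and make every combination beat the best single addition.

But look at which receptor we have. It is the heteromeric levamisole receptor, for which RIC-3, UNC-50 and UNC-74 are an established set. Robust expression depends on all three, and your first injection left out two. Trying those two separately would spend oocytes on mixtures already known to be incomplete.

So follow the usual recipe. First, check all eight cRNAs on a gel, because a single degraded transcript can spoil expression. Second, mix the five subunit cRNAs and the three helper cRNAs in equal amounts, and inject the same volume into every oocyte, up to about 50 nL. Give a few cells water instead, so that you can recognize any background response.

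Third, incubate the oocytes for about three days, changing the medium and removing damaged cells daily. Fourth, clamp several at around minus 60 millivolts and apply 100 µM acetylcholine. Wash until the trace returns to baseline, then apply levamisole. Both should produce inward currents, while the water controls should stay essentially flat.

Finally, run one concentration series yourself before the students arrive, to see that the lower concentrations give readable responses. If the currents are still weak, look at RNA quality, injection technique and the oocyte batch, or allow another day. Keep the three helpers together while you do so, and use the complete mixture for the class.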